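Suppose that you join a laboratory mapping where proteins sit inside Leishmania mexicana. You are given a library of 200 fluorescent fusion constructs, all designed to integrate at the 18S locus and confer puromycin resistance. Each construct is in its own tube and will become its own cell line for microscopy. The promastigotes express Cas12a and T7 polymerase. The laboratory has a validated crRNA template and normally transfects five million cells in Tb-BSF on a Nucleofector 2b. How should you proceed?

Begin by asking how many independent transfectants any one culture must contain. In a large pooled library, that number is variants multiplied by coverage, and it can reach millions. Routine transfections cannot reasonably supply so many. You would then pair Cas12a cutting with the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient than Tb-BSF, and load 10⁸ cells into each cuvette.

Now notice that each of our constructs becomes a separate line. We have 200 single-construct transfections, and each needs only enough founders to establish a culture. With the site cut, Tb-BSF should give about one transfectant per 1,400–2,000 cells. Five million cells therefore give around three thousand, which is ample. A million founders would add nothing to the images, so we follow the laboratory's usual procedure.

First, linearize each donor, mix it with the crRNA template in the usual amounts, and heat-sterilize the DNA. Second, harvest five million growing promastigotes per construct, wash them, and resuspend them in Tb-BSF. Third, add the DNA and pulse once with program X-001, including a control without DNA in each batch. Fourth, transfer each sample to its own labelled culture. After six hours, add puromycin at 40 µg/mL, while continuing to select for the Cas12a construct. Fifth, once the control has died and resistant cultures reach 10⁷/mL, subculture them. Finally, confirm integration by PCR and examine the fluorescence.

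The yield I quoted is approximate and varies between species. You can check yours by limiting dilution before appreciable growth, dividing −ln(fraction of empty wells) by the input cells per well. Even a rate ten times lower would leave hundreds of founders for each line, so the homemade buffer is the right choice for this project.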